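Glance at fly larval tissue recovering from a long bout of induced cell killing, and you might say that only survivors switch on stress signalling. You would be wrong. Dying cells switch it on too, but their reporter fades, probably as death advances. What remains visible is a selected sample.

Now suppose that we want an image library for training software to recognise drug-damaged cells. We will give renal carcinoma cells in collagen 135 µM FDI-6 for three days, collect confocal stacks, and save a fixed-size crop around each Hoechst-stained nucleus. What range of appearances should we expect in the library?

Notice that admission depends on a signal from the thing being injured. If injury extinguishes that signal, one end of the range disappears. The fly reporter overlooks cells deep into death, and our cropping will overlook cells whose nuclei no longer show. Expect intact, shrunken and fragmented nuclei, with a whole class of damage missing from the training.

The flies can't tell us how large that class is, or why it arises. With this treatment it can be about half the cells, its cause is unknown, and a dead-cell dye may pass it over. So stain with 2 µM calcein-AM for 30 minutes and crop around cell bodies, adding ethidium-positive cells. Label each nucleus intact, fragmented or undetectable, and report all three frequencies.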